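When a frog egg cell glows with a fluorescently tagged ion pump but gives no current under light, the natural assumption is that the pump doesn't work. Sometimes the tag is responsible. Even a small one on the protein's tail can abolish the current, possibly by interfering with pumping or with transport to the surface.

Biophysicists face a subtler version. Some protein pairs bind in two orientations, and a dye can weaken just one. Add a modest mutation and that orientation vanishes, although it may remain the commoner one in the undyed mutant. In both fields, the means of observation helps to produce the defect observed.

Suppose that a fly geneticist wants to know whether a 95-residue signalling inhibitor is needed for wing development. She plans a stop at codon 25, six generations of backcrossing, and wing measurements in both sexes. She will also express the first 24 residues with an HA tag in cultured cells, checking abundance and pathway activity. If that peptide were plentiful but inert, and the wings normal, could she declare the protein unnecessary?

She too would be observing a doubly altered molecule. Shortening corresponds to the modest mutation and HA to the dye, while a strong band offers no more assurance than the glowing egg. Her flies carry only the first alteration. Their wings might be normal because the bare peptide still does the job.

The precedent is thin, amounting to one protein, but about twenty residues can apparently supply full inhibition and lose it on gaining a small tag, perhaps through disturbed folding or binding. An inert fusion thus leaves her question open. She should measure pathway activity with the exact untagged allele, the normal gene, an empty vector and a version making no peptide, then examine flies lacking the whole coding sequence. If their wings are normal too, the protein is dispensable under those conditions. If they alone are defective, she should test whether the untagged fragment rescues them.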